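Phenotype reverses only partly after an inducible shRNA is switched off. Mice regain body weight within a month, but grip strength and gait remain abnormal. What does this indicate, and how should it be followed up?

Most likely, the systemic effect is reversible, while nerve or muscle damage is permanent or slow to repair. Knockdown may also persist locally, and regained weight can be mostly fat.

1. Measure target protein in muscle, nerve, spinal cord and cerebellum. If it is still low, extend the washout.
2. Follow grip and gait to three or four months alongside identically treated control littermates. Record absolute force and lean mass, since weight gain depresses normalized grip. Continued improvement suggests slow repair.
3. If function plateaus despite restored protein, examine motor neuron, sensory neuron and Purkinje cell numbers, neuromuscular junctions and muscle fibrosis. EMG and nerve conduction help localize the lesion.
4. Compare short and long inductions in adults to define the reversible window, and confirm with a second hairpin.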